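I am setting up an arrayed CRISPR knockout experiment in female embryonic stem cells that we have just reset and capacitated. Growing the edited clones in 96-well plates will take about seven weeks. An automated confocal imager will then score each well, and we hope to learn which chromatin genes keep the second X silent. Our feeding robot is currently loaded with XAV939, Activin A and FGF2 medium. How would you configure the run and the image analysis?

Load the robot with E8 before you plate any clones. In your current medium, XAF, XIST can disappear over seven weeks without any editing, even though Wnt stays inhibited. Your controls could then look like hits. E8 generally retains XIST over that period.

Next, bank the parental cells and fix a starting plate. Put several non-targeting clones on every plate, and fix sister plates near week three and at the end.

Image XIST RNA-FISH, XACT RNA-FISH and H3K27me3 immunostaining in the same nuclei. Have the software call an inactive X wherever an XIST cloud overlaps an H3K27me3 domain. It should call erosion when both are missing and XACT is biallelic. Simply counting two XACT spots would create false hits, because recently silenced chromosomes sometimes retain that transcript.

Expect some background erosion even in E8, so compare each knockout with controls of equal culture age. Confirm candidates by nascent RNA-FISH for X-linked genes.

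The advantage of E8 is not well established across lines or handling methods. One spare control plate fed with XAF will let you check it on your platform.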